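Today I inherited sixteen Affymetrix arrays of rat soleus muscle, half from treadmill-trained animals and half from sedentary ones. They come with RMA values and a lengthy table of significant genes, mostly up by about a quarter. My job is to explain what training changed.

Plot log ratio against mean log intensity before interpreting anything. That is my first task, because a one-sided response can leave curvature after RMA that creates most such hits.

If the cloud bends, I'll select one shared set of 5,000 noncontrol genes through four equal rounds of dropping those with the highest rank variance, re-ranking between rounds. With r as each gene's interquartile mean, I'll fit each array's x − r against (x + r)/2 by lowess (span 0.25) on that set alone. Then I'll subtract the curve from all genes, verify flatness and retest.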